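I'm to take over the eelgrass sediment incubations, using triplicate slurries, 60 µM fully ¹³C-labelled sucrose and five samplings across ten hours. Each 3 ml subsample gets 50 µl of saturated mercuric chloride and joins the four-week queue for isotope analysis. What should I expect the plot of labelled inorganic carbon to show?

That queue leaves reactants together a long time, and whatever isn't truly halted will creep towards its end state. Refrigerated respiratory syncytial virus does this, its fusion protein refolding within days. My equivalent would be surviving cells turning spare sucrose into ¹³CO₂. I'd hope for a steady rise from zero, but some points could sit too high. Early ones would make respiration look slower, and late ones faster.

Even this much mercury isn't a dependable stop, so I need to know what had been consumed at sampling. Each time, zero included, I'll freeze 2 ml unpoisoned straight away, and later measure its labelled sucrose. Twelve times the loss is the most excess ¹³C its partner can legitimately hold. I'll drop and report vials exceeding that beyond measurement error.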